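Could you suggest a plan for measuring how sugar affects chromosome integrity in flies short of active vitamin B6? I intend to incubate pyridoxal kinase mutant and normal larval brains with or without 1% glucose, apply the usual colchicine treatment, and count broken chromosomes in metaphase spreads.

Start by immunostaining parallel brains from each group for tubulin, because colchicine may not arrest them equally. In glucose-treated dPdxk¹, the allele for which this is established, roughly two fifths of mitotic cells keep their spindles.

Avoid correcting this with pyridoxal phosphate. It improves arrest but suppresses the breakage you want to count, so save it for rescue controls.

If your staining shows no spindles, change nothing. If some remain, include 1.7 mM tyrosine in all groups throughout incubation, expect about half the resistance, and confirm similar breakage against brains without tyrosine.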